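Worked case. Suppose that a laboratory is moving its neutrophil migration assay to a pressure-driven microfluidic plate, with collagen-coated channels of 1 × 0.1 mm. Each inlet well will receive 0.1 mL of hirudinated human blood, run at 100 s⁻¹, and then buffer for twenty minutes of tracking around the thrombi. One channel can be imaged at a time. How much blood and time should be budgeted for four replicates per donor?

Before multiplying, compare the duration of the input with that of the observation. Here one ends as the other begins. An effect that needs continual replenishment decays in just that interval, and replication merely measures its absence more precisely.

At 10 µL/min, the blood lasts ten minutes. Thrombus growth then ends, and with it, probably, the release of attractant. In conventional chambers, neutrophils become slower and cease to favour upstream once blood is replaced or halted. The same should be suspected in the plate, where four concordant negatives might be blamed on the new instrument.

The budget must therefore cover tracking in flowing whole blood, around thrombi that are still growing. Thirty minutes at 100 s⁻¹ requires 0.3 mL per channel, or 1.2 mL for four. Add a fifth channel, washed after 0.1 mL, to test whether the loss occurs in this device. The total is 1.3 mL plus five dead volumes, and two and a half hours. Start promptly to finish within three hours of collection, and fill each replicate's well so that blood is still flowing at the last frame.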